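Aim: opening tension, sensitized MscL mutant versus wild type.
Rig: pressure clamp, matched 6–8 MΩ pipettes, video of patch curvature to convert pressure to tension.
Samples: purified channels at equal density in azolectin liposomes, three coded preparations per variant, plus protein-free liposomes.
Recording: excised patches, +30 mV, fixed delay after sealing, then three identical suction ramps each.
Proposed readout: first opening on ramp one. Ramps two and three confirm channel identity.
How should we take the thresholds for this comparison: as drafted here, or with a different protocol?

First opening is the earliest event among all the channels in a patch, so it depends on how many are present. A variant that was much more abundant would look more sensitive for that reason alone. Here, though, density is equal and the pipettes are matched. Counts will still vary between patches, but opening probability rises roughly exponentially with tension at the foot of the activation curve, so the threshold moves only with the logarithm of channel number. For a channel as steep as MscL, a twofold difference should amount to a few tenths of a millinewton per metre, small beside a wild-type opening tension of many times that.

Pressure would be a poor comparison if patch shapes differed, but the curvature video converts it to tension for each patch, which also removes the need for MscS as an internal gauge. Protein-free liposomes show what lipid or seal artefacts look like, and coding protects the judgement of which event came first. Three preparations per variant will expose a difference that belongs to a single reconstitution.

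Then I wonder whether ramp one is the right ramp. Patches creep and relax after sealing, and suction can change both the membrane's adhesion to the glass and its later response. The fixed delay and identical ramps give every first measurement the same history. Averaging all three might reduce scatter, but it would mix fresh patches with stretched ones, and the mutant will probably have spent longer open during the earlier ramps. Using the later two only to confirm identity avoids that asymmetry.

Would a midpoint be better? It is less dependent on channel number, but it requires saturation, which for wild-type MscL lies near the tension that ruptures patches. That would select for unusually tough patches to obtain a quantity this comparison doesn't need. The stated aim is relative opening tension, and first opening under matched conditions measures it.

I would take the thresholds as drafted, from the first opening on ramp one.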